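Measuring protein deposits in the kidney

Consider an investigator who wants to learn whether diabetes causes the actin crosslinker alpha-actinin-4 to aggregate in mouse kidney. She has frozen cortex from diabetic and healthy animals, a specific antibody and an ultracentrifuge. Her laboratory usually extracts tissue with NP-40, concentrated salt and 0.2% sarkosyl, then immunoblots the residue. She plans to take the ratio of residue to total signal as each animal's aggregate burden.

A protein can sediment because it has aggregated or because its normal job attaches it to something large. Gentle extraction leaves F-actin in the residue, so the ratio for a crosslinker may chiefly measure its working pool. Such a signal can fall by about half even where aggregates are more frequent.

Aggregation should therefore be judged in a fraction shown to lack detectable actin and to retain a known aggregate. Both conditions are established on pilot tissue. Residual actin calls for stronger washing, and loss of the aggregate calls for weaker washing. A positive control cannot settle the matter alone, because gentle extraction also recovers it.

The procedure is performed in 50 mM HEPES, pH 7.5, at 0–4 °C, and each pellet passes to the next stage.

1. A 10% homogenate is lysed in 0.5% Triton X-100 and centrifuged (20,000 × g, 20 minutes). The pellet is resuspended and the treatment repeated.
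2. Two washes follow in 1.6 M sucrose with 0.5% Triton. These and subsequent spins use 130,000 × g for 45 minutes.
3. The material is held for 16 hours in 1 M NaCl containing 40 units/mL DNase I, 20 mM magnesium chloride and 30 mM calcium chloride, then pelleted and washed without DNase.
4. It is washed twice in 0.5% sarkosyl.
5. The residue is dissolved in 8 M urea with 1% SDS.

Each animal's homogenate and both residues are blotted. Where stringent bands are too weak to quantify, a blinded reader records presence or absence, and proportions are compared. Positivity is then related to the mild signal, ideally within groups as well. An inverse relationship with constant totals is consistent with conversion of functional protein into aggregates, but is not proof.

Support for this approach comes from one protein, and the role of actin is inferred, so each new target needs the side-by-side comparison. Stringent washes also remove some genuine aggregates, so a blank lane cannot exclude them.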